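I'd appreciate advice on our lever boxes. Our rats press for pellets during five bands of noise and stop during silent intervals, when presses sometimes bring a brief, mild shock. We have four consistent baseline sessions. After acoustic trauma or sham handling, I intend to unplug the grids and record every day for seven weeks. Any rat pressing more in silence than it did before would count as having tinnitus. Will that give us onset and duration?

That tally would probably include rats with no tinnitus at all. Withholding a press depends on punishment just as withholding a lick does, so with the grids unplugged, shams will also drift above baseline.

Leave the grids connected. Before exposure, settle on the lowest one-second current that interrupts responding. Deliver it for half of silent presses or fewer, with a two-second grace period and ceilings of two shocks per preceding band and ten per session. If this changes your program, collect four fresh stable baselines. Then alter nothing for either group. Such light punishment can maintain suppression without erasing responses to a phantom sound.

For each band, compare presses per silent interval with the upper baseline limit. Expect most exposed rats to exceed it early, and reserve "lasting" for those consistently above it in weeks five through seven.

The numbers come from licking tasks, so confirm that your shams stay within the limit and that pressing during sound holds up. Treat durations carefully, since a decline might reflect new learning.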